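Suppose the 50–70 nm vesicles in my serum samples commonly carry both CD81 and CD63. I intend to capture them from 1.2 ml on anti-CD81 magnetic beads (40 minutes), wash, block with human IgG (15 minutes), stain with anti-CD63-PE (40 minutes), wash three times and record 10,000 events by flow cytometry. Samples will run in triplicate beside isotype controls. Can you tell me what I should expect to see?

You should see the bead population shift to higher PE fluorescence with anti-CD63 than with the isotype control, probably as one fairly broad peak, with similar shifts across the triplicates.

Vesicles of 50–70 nm are too small for a conventional cytometer to detect reliably one at a time, but that is no obstacle here, because the events you record are beads. Each bead collects many CD81-bearing vesicles, and since these commonly carry CD63 too, their bound PE adds up to a measurable signal. Capture uses only the side of the vesicle facing the bead, leaving the rest available for staining. Forty minutes is reasonable for each binding step, and the IgG block and washes should keep the isotype signal near that of unstained beads.

On forward and side scatter, expect a tight cluster of single beads and some doublets or clumps. Gate on the singlets and report median PE fluorescence relative to the isotype control. Ten thousand events is ample for that. The size of the shift will depend on vesicle abundance, bead number and the antibodies, so it may differ considerably between donors.

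A consistent shift supports the presence of CD81 and CD63 on the same captured particles. Because each bead sums many vesicles, the percentage of positive events describes beads and is not the percentage of vesicles carrying both markers.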